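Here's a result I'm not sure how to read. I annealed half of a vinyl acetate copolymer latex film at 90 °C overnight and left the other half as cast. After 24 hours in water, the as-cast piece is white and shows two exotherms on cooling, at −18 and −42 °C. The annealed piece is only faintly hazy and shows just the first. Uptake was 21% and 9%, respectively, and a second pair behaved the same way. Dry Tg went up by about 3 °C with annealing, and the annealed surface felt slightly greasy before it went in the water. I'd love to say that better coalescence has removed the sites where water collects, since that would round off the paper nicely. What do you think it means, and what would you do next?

You can't yet say the sites are gone, or credit coalescence. The −42 °C exotherm is typical of tiny droplets freezing homogeneously, and its loss fits the reduced whitening. But latex films can take days to hydrate, so annealing may just have slowed the filling of those sites. The −18 °C peak is larger or connected domains, or simply surface water.

Your copolymer may equilibrate faster, so check first. Immerse both films in excess water for a week, longer if daily weights are still climbing, and repeat the DSC. If the peak appears in the annealed film, water can still collect there.

The greasy surface suggests that surfactant migrated out and then washed off, leaving less inside to draw in water. That often accompanies coalescence, so both may contribute. The Tg rise could reflect loss of plasticising surfactant, coalescent or moisture.

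If the peak stays absent, I'd compare four treatments in triplicate: as cast, annealed, leached, and leached then annealed. Leach for several days in changes of cool water, dry at room temperature, and repeat the long soak and DSC, calculating uptake from redried weights. If leaching alone removes the −42 °C peak, soluble material is the main cause. If annealing is still needed, your coalescence argument is much stronger. Leaching can leave voids, so films from dialysed latex are a useful fallback.

The quickest surfactant check is ATR-FTIR of the greasy surface before and after rinsing. Also run a briefly dipped, blotted piece to test the −18 °C peak, and try AFM on cross sections for direct evidence of coalescence.

For now, you can write that annealing reduces uptake, whitening and isolated water domains after 24 hours of immersion.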